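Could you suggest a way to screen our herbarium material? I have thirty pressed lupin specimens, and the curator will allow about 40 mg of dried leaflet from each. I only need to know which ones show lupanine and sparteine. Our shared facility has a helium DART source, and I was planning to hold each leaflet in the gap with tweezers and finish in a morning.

DART detects compounds that have left the sample as vapour, so a porous barrier can pass your alkaloids while holding back the leaf. That matters because bare leaflets can char and crumble into the inlet, where one specimen's debris may give the next a false positive.

With gloves on, fold a 7 cm cellulose filter disc into quarters and open it into a cone. Drop 10 mg of leaflet into the point and close it using only the holder's pressure. Centre the point in the gas stream, across a 3 cm gap between source and inlet. Keep the holder clear and the height identical each time.

Begin with positive ions, 3 L/min helium, 350 °C, a 50 V grid and 30 seconds. Tune height and temperature on spare material in triplicate until the weaker alkaloid reliably exceeds three times the noise, without passing 400 °C or a minute.

Experience across instruments is limited, so run empty cones first and after strong specimens, and look for debris and browning. Paper often costs some sensitivity, so confirm important negatives by extraction and LC-MS/MS.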